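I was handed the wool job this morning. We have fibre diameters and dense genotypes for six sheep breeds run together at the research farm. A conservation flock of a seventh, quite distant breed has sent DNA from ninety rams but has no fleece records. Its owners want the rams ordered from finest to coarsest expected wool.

My reflex is to fit breed as fixed. Wouldn't that just shift all ninety rams equally? No, it also changes the estimated marker effects, since breed contrasts no longer inform them. That may be why it usually worsens ranking inside an unseen breed. Principal components are no safe substitute, because their unshrunk slopes can occasionally extrapolate disastrously.

I'll therefore remove year and management effects, keep the breed differences, and fit genomic BLUP with just an intercept: y = μ + u + e, Var(u) = Gσ². The genomic relationship matrix G will include the rams, and the lowest predicted u goes first.

How would I know if covariates helped? Random folds would hide any damage by keeping every breed in training. I need to withhold each breed whole, correlate predictions with diameters within it, and compare mean and worst losses. Other groups report mixed results, so I'll run this and switch if gains are consistent.

I'll also subtract the leading components from G and warn the owners if few links to our sheep remain.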